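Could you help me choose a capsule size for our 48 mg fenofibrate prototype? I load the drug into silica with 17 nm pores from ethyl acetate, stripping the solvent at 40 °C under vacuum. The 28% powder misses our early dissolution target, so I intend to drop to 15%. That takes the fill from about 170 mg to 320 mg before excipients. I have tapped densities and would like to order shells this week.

Hold the order, because you may not need the larger fill. Cool evaporation can leave crystals and slow release, whereas hot solvent probably keeps fenofibrate dissolved while it enters the pores. Remake the 28% powder with the evaporator vented, boiling at atmospheric pressure (77 °C). Once no liquid is visible, dry below 10 mbar for 30 minutes and check residual solvent. Experience with this is limited to laboratory scale, so confirm non-sink dissolution on your batch. If it passes, size the shells around 170 mg plus excipients. Reduce the loading only if it still fails.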